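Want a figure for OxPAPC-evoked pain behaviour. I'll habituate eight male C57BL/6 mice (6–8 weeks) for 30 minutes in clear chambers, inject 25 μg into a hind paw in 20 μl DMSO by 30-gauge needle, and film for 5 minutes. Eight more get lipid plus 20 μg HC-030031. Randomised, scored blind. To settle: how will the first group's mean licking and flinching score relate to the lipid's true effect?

The score begins with what enters the paw. The lipid should dissolve well in DMSO, although a little may remain in the needle, leak back or bind tissue proteins. These losses are probably modest. Alongside it come a puncture, distension and 20 μl of neat DMSO, roughly 22 mg, or nearly 900 times the lipid's mass.

At the nerve endings, these inputs merge. The prick alone should cause only brief behaviour, but undiluted DMSO is strongly hyperosmotic, disrupts membranes and can provoke substantial licking and flinching. Habituation does not remove this. The film then records the combined response, omitting anything after five minutes, and blind scoring cannot separate its sources.

Subtracting the HC-030031 group does not recover the lipid's effect either. Blockade may be incomplete, and any TRPA1-dependent response to the solvent would also be reduced.

The first group's mean will therefore most likely overestimate the lipid's effect over those five minutes, by an amount this design cannot determine. Add a matched vehicle-only group and report lipid minus vehicle. Preferably, disperse the lipid in saline with minimal DMSO, keep the solvent identical across groups, and include vehicle plus antagonist.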